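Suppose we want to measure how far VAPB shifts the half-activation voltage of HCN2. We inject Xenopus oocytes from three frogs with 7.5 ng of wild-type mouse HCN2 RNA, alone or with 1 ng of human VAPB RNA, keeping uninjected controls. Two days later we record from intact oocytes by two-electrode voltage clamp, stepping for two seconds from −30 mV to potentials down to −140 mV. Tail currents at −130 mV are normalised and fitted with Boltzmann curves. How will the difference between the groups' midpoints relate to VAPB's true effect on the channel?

My first thought is that an intact oocyte contains enough cyclic AMP to shift HCN2 towards positive voltages already. Could that hide VAPB's effect? Both groups come from the same frogs, so the starting shift should largely subtract out. Masking would require VAPB to act mainly through the same mechanism, relieving inhibition by the nucleotide-binding domain, with that mechanism nearly saturated. Nothing here suggests this, and bound cyclic AMP doesn't stop the voltage sensor or pore responding to other influences.

I take the two-second steps more seriously. HCN2 opens over roughly seconds near its midpoint, so activation there will be incomplete, and both fitted midpoints will lie negative of equilibrium, perhaps by 5 to 10 mV. Most of that error is shared. VAPB would need to change the kinetics substantially, say twofold, to leave a difference of a few millivolts by that route alone. That matters for interpreting a very small shift, but would hardly explain a large one.

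What if VAPB increases the current? Normalising the tails removes amplitude itself. A few extra microamps through a few hundred ohms of series resistance would add only about a millivolt of error, so ordinary currents should be safe.

I therefore expect the midpoint difference to give the direction and approximate size of the effect of added VAPB in intact oocytes, with no particular reason for cyclic AMP to conceal it. I would report it as a shift measured with two-second steps, and confirm it with longer steps before calling a few millivolts an equilibrium change.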